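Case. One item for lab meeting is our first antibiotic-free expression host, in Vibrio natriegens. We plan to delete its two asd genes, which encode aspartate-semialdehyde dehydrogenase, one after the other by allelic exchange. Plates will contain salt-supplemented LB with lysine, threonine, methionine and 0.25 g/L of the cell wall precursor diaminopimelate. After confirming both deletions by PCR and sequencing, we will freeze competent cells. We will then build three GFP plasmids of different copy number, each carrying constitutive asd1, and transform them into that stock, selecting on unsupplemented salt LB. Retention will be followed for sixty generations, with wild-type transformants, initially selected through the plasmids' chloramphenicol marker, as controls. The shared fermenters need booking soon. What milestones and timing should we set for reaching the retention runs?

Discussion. The schedule depends on which step could stop the project outright. Cloning three plasmids is routine, and sixty generations take only days in this fast grower. Redundancy between the asd genes is handled by deleting both. Selection on plain salt LB should also hold, because LB supplies amino acids but essentially no diaminopimelate. Loss of the osmolyte ectoine, made from the same pathway, is unlikely to matter at moderate salt with yeast extract supplying alternatives.

The remaining assumption is that a plasmid-free double mutant can live on supplied diaminopimelate. That works in Escherichia coli and some other vibrios, but it requires import into the cytoplasm fast enough to sustain wall synthesis. Nothing stated establishes this for V. natriegens, whose rapid growth makes demand high. The first deletion would give no warning if the other gene covered for it. The second would then return only wild-type alleles, or cells too fragile to make competent, and weeks could be lost troubleshooting allelic exchange. This is a real risk rather than an established defect, but every later step depends on that stock.

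More supplement would not reliably overcome poor uptake. Supplying asd1 before removing the last chromosomal copy bypasses uptake altogether, and the necessary plasmids are already planned. Changing the order therefore costs little.

Weeks one to three should deliver the three sequenced plasmids and the asd1 deletion, which removes the main homology with the plasmids. In week four, each plasmid goes into that single mutant and the wild type under chloramphenicol selection. Weeks five to seven cover deletion of the second gene in the three plasmid-bearing lines, using an exchange vector with a different marker. Week eight covers PCR, sequencing and freezing. The empty double mutant can be attempted alongside, but no milestone should depend on it.

Confidence is good for this route and moderate for the dates. The fermenters should be booked for weeks ten and eleven, with the plasmids introduced before the second deletion.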